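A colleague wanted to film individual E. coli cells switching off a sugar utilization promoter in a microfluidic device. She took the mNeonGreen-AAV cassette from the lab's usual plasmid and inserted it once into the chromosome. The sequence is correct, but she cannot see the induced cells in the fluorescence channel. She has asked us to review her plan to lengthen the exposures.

Reusing a proven plasmid tag is customary, but its performance does not carry over to one chromosomal copy. There, AAV can erase even a strong promoter's signal, probably by destroying protein before it matures, so longer exposures may reveal nothing. She should rebuild with ASV. Although nominally slow, it gives the unusually tag-sensitive mNeonGreen a half-life near an hour. Experience differs among labs, so she should image it beside nonfluorescent cells and an untagged insertion at the same locus, then measure its decay after blocking translation.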